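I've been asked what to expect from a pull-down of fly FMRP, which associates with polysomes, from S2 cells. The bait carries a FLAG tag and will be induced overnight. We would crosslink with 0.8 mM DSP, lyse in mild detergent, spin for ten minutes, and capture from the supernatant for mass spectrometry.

I notice that we'll sample one part of the tube and describe the whole cell. When collection depends on where things end up, whatever has moved elsewhere goes uncounted. Adrenal tumour cultures show this: organoids can form outside the gel dome in which the cells were plated, so harvesting only the dome understates the yield.

Our uncollected region is the pellet, and crosslinking could move polysome-bound bait there. I suspect we'd get little bait and a partner list skewed toward small complexes, understating its ties to ribosomes.

My grounds are that an FMRP fragment in human cells mostly pellets at 0.5–1 mM DSP, probably as linked networks, yet remains soluble at 1–10 µM. I can't assume that the fly protein matches, but halving our dose a few times would never tell me.

I'll propose 10 µM provisionally, for 30 minutes at room temperature, and test zero and 0.5–100 µM. Reducing blots of matched pellets and supernatants should reveal the highest dose that leaves the bait and a known partner as soluble as in untreated cells. We'll use that one.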